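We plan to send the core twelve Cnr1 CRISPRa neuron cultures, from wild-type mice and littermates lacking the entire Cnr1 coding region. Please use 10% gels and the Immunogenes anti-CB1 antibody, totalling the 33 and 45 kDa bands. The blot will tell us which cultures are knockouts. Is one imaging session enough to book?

Yes. Adding signals can mask a change when they behave differently, much as a neuron's firing at opposite phases of a stimulus cancels in an average. Here, activation can raise the faint 45 kDa band two- to fivefold without shifting the strong 33 kDa band, so totals can understate upregulation. Labs' results are mixed, so check that if you ever need fold changes.

It may happen in your wild-type lanes, but it cannot alter a genotype call. Both bands require the gene, and activation cannot restore deleted coding sequence. Book one session, and we'll score the total as present or absent alongside the usual loading control.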